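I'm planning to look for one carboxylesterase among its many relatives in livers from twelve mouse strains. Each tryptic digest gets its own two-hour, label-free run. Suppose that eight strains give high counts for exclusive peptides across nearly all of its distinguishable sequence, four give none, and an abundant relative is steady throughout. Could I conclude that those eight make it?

Presence calls among similar proteins can mislead, since peptides may be credited to samples that lack the gene. Even nearly full coverage can be spurious when positives and negatives share a tandem mass tag batch, probably because of co-isolation and reporter interference.

That takes pooling, however, and your digests enter the instrument individually. Background in separate runs, where it occurs at all, is scattered and faint. It wouldn't explain high counts along the length of the protein. The steady relative also argues against poor loading in the other four.

So yes, read the result as it stands. Report the enzyme as present in the eight strains, and as undetected in the remaining four.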